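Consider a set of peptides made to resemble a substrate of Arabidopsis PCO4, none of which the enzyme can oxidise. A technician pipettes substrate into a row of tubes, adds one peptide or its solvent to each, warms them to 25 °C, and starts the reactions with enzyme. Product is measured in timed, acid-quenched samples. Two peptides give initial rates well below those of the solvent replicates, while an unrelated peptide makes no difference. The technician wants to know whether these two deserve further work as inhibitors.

The enzyme went in last, so it met each candidate and the substrate at the same moment. These rates can be read in the ordinary way.

Order matters when PCO4 spends several minutes with an unreactive substrate mimic before substrate arrives. That exposure can raise the subsequent rate several-fold, possibly by leaving the enzyme in a more active conformation, and an inhibitor may then look like an activator. Here the tubes contained no enzyme while they warmed, so no such exposure occurred.

Take slopes from the linear part of each time course and calculate R = candidate rate / solvent rate. Accept a candidate as a hit when R falls below one by more than the scatter among controls. Both peptides qualify, and the inactive unrelated peptide argues against a general effect of adding peptide. Confirm them with a concentration series, again starting with enzyme. Candidates with R near one may still bind, but they have shown no inhibition under these conditions. The screen does not need to be redesigned.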